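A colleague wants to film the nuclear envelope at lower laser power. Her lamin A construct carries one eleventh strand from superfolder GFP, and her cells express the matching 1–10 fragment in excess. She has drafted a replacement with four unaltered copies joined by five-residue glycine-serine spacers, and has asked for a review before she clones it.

Build the construct as drawn. Repeats need redesign when the strand performs poorly in tandem, as happens with mNeonGreen3A, whose hydrophobic residues probably make neighboring copies cling together and become unavailable to the large fragment. Her strand comes from superfolder GFP, which works well with exactly this spacing, so she has no reason to trim it or screen variants. She should keep the large fragment in excess and compare the new fusion with the old one, normalizing to a reference fluorophore from the tag's transcript. Roughly two to three times the signal is a reasonable expectation.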